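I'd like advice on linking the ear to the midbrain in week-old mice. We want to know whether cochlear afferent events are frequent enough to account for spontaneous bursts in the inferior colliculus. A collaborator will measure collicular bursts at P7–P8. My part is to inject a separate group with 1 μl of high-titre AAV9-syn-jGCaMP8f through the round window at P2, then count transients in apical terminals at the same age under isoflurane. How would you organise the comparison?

Putting those two rates side by side could persuade you that the colliculus often bursts without the cochlea, when the mismatch might come from your preparation. That viral protocol produces around ten times fewer detected terminal transients than transgenic GCaMP6. The factor is only approximate, as mouse line changes along with the reporter, but it is large enough to dominate your answer.

First, and most importantly, measure the cochlear rate in a transgenic. Floxed GCaMP6f with NeuroD1-Cre is suitable, as is Snap25-GCaMP6s, whose broad neuronal expression would let your collaborator use the same line.

Second, match age and anaesthesia between the groups. Record for at least five minutes and calculate events per terminal per minute. We can't yet say how many true events even a transgenic misses, and a collicular burst draws on many fibres, so a remaining mismatch would not prove a central origin.

Third, if you hope to include injected animals, test their rates beforehand. Plot rate against each terminal's resting fluorescence and noise. This probes the likeliest explanation, which still awaits confirmation: expression may be too weak for small events to show. Then image a few injected and transgenic pups of equal age without changing any settings. Count with and without a 200 ms minimum duration, since that rule could exclude brief jGCaMP8f signals.

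Fourth, act on the pattern. Equal rates support using the virus with that analysis, so long as any newly counted events are unmistakably above noise. If bright terminals agree and dim ones lag, work on stronger labelling. If even bright terminals lag, add controls for the injection and the genetic background, either of which might depress real activity.

Keep the virus for asking whether a mutation nearly eliminates activity relative to identically injected controls. For this comparison, breed Snap25-GCaMP6s pups for both of you.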